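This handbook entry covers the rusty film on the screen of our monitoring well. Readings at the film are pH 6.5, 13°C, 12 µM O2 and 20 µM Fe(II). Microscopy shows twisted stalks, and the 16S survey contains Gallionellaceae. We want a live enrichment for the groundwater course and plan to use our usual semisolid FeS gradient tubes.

1. Compare field oxygen with what the tube supplies. Semisolid tubes offer roughly 10–30 µM O2 at the growth band. That falls short for mats at 60–150 µM, which call for liquid medium with an FeS-free shelf to catch sinking cells. This film lives at 12 µM, so proceed with the usual tubes.
2. Set a flat plug of autoclaved 1:1 FeS suspension and medium with 1.3% agarose. It releases Fe(II) from below.
3. Cover it with bicarbonate-buffered mineral medium at pH 6.5 containing 0.15% agarose, vitamins and trace metals, leaving air above. The soft gel holds cells where iron and oxygen meet.
4. Inoculate film dilutions vertically through the gel so that cells can grow at their preferred depth. Keep a blank, because iron also rusts without cells.
5. Incubate in darkness at 13°C to match the well, watching for a band sharper than the blank's.
6. Check bands by microscopy and qPCR, then transfer the most dilute positive, since agarose may also support heterotrophs.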